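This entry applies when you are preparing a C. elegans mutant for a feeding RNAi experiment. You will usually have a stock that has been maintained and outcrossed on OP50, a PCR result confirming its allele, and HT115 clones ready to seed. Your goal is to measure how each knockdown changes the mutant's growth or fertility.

1. Keep several homozygous outcrossed lines, because linked background mutations can survive outcrossing.
2. Start from bleached eggs, because even 1% OP50 can mask a defect.
3. Time the lines and wild type to mid-L4 on OP50 and pure empty-vector HT115. Background mutations, like RB2355's copper-importer lesion, can be nearly silent on OP50 yet severe on HT115 without RNAi. Their frequency is unknown.
4. Include a comparable independent allele, because PCR cannot tell you which mutation causes a delay.
5. Choose lines matching that allele before fixing the scoring time, so your baseline reflects the intended gene.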